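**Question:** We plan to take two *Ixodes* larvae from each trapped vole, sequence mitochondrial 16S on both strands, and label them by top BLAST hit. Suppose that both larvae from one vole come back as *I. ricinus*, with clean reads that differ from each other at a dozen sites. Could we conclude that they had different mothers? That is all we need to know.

**Best answer:** You are borrowing names from database records, which ordinarily calls for care. A wrong label passes to whatever matches it, unchallenged if the true species has no entry. The 16S region of JN248424.2, a complete mitogenome labelled *I. ricinus*, matches *I. acuminatus* perfectly. To claim a species, you would therefore check that the matched region clusters with independently identified specimens and that the alternatives are represented.

But a label can only spoil a conclusion that uses it, and yours compares two reads directly. Mitochondria pass from mother to offspring, so a dozen clear differences indicate different mothers, whatever the species. Align the pairs and go ahead as planned.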